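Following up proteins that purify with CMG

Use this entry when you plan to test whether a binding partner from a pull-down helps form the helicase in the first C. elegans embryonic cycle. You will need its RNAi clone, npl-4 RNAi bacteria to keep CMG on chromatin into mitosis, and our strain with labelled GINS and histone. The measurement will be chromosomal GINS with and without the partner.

1. Feed L4 larvae for 48 hours at 20 °C and confirm knockdown, because leftover protein can hide a defect.
2. Set up npl-4 RNAi alone and with DNSN-1 or SLD-2 depletion, to provide baseline, assembly and activation references.
3. Above all, follow each embryo from meiosis II anaphase through mitosis, at 10-second intervals and 24 °C. Losing the activator SLD-2 can strip the mitotic signal and imitate failed assembly.
4. Time decondensation in the female pronucleus. If unwinding is what opens these chromosomes, as seems likely, that explains why either defect can slow it.
5. When early GINS is lost by mitosis, try scoring it during the delay instead. Persistence points to defective activation, while absence with normal licensing suggests defective assembly.
6. Support activation calls with both CDC-45 binding and lowered early EdU incorporation, since poor synthesis alone fits either class.
7. Retest in an mcm-10 deletion, because MCM-10 can partly cover for another activator.

Record any partner with only mitotic loss as unassigned until it has been filmed from meiosis II.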